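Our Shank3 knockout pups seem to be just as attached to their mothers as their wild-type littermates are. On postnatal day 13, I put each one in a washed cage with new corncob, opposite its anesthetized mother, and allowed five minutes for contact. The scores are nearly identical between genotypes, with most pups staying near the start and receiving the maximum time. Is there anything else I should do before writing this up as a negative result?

Calling this equal attachment could mistake freezing for a lack of difference. On entirely clean bedding, most pups this age may freeze even with their mother nearby, so both genotypes hit the cutoff.

Repeat with a familiar-smelling floor. Blend 30 cc of that litter's soiled home bedding into 100 cc of clean corncob, spread it evenly, and replace it for every pup. This ratio is workable but has not been optimized, so first confirm that most untreated wild-type pups set off and reach her. If they still freeze, revisit the bedding before adding time.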